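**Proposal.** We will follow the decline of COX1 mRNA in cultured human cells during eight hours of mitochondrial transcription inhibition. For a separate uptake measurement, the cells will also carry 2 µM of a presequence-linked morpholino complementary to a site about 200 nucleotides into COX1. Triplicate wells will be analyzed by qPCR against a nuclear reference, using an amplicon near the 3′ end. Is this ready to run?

**Review.** You will be measuring a message while something is attached to it. When an attached molecule prevents translation, the message's abundance may change even without cleavage. A morpholino blocking the 5′ end of COX1 can deplete that RNA rapidly in human cells, and such a loss would be wrongly credited to your inhibitor. Impaired translation is the suggested cause, though labs' results with ribosome inhibitors are mixed, so check this in any future work with a blocker.

Your oligo, though, binds far beyond the first 40 or so nucleotides used for blocking. An internal-site COX1 morpholino neither stops translation nor lowers the transcript, so the trigger is missing. Go ahead with the triplicates, and calculate fold changes as 2^(−ΔΔCt) in the ordinary way.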